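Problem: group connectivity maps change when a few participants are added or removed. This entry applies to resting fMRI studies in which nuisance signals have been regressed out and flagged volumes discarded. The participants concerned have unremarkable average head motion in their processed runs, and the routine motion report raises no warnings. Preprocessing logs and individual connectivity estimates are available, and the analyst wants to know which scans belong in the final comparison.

**Possible cause:** Connectivity depends on data loss. Motion averaged over surviving volumes misses both the largest movements and the quantity discarded.

**Diagnosis:** At each site, correlate every connection across participants with scrubbed volume count, retained proportion and mean displacement. Build a null for each by permuting its values among participants. Treat a shared area of 95% or less between observed and null densities as a failure, even when displacement passes.

**Remedy:** Review the denoising first. Look for individual connectivity distributions that depart from a near-zero peak with a slightly positive mean. Exclude corrupted data, uncorrectable normalisation, and values beyond three interquartile ranges below the lower retention quartile or above the upper motion quartile. Use proportions for exclusion when durations differ. Run all three checks again, and consider removing the least complete scans singly until they pass. Prefer new denoising to numerous exclusions.

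**Cautions:** Never choose exclusions by their effect on the group maps. Report overlaps before and after, along with any earlier look at results. The threshold is conventional, and passing does not vouch for every connection.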